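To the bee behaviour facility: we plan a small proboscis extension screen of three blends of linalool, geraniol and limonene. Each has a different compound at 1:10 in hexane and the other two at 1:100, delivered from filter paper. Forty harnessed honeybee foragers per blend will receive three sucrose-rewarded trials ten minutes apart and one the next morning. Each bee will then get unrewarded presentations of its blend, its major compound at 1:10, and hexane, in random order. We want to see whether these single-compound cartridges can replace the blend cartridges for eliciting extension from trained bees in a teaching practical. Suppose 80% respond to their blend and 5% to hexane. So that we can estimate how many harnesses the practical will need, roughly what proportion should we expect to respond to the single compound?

A bee learns the vapour reaching her antennae, which need not have the proportions pipetted onto the paper. Typical vapour pressures are roughly 200 Pa for limonene, 20 Pa for linalool and a few Pa for geraniol. Limonene should therefore dominate its own blend, and linalool should be prominent in its own, but a fresh geraniol blend could deliver more limonene than geraniol. The risk is that those bees learn mainly the wrong compound.

Several things limit that risk. The small limonene load depletes fastest from the paper, while geraniol persists. Geraniol is also a Nasonov pheromone component that foragers detect and learn readily, and learning about linalool, another terpene alcohol, should partly generalize to it. This makes geraniol the least certain substitute without justifying a forecast of failure.

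The bees could instead learn each blend as a whole and reject its parts. However, they never meet an unrewarded component during training, so nothing teaches that distinction. At testing they encounter a familiar compound at its training concentration, which favours extension with only a modest loss from the missing components.

Unrewarded testing could weaken responses, but three presentations should cause little extinction after four spaced rewards, and random order spreads that effect across stimuli. The 80% blend response already includes it and argues against poor memory or motivation. The 5% hexane response makes learning of the solvent or air puff a negligible explanation.

Expect roughly 70% of trained bees to respond to the major compound, with about 60 to 80% plausible. Confidence is moderate, and forty bees per blend will establish each rate only to about 14 percentage points either way. Plan on three harnessed, trained bees for every two responders needed, and check the geraniol group separately before replacing its blend cartridge.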